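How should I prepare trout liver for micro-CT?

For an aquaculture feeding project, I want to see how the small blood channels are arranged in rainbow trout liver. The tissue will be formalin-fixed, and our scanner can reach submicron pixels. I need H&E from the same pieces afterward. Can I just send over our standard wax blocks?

Send one narrow core first. An untuned scan of liver in wax is likely to give you only the large features, whereas careful paraffin imaging can resolve even nuclei. Ask for a scan lasting hours to days, with drift correction and phase retrieval. Labs don't all get the same results, so see whether the channels on a matching slide appear in your volume.

If they don't, try freeze-drying. In human liver it shows sinusoids without stain and leaves H&E morphology intact, though its advantage has only been judged by eye. Trout needs validating on spare tissue.

Soak fixed 3 mm pieces for 24 hours in 9.5 mL of 4% formaldehyde with 0.5 mL of glacial acetic acid. Wash, then give them half an hour each in 50, 60, 70, 80, 90, 96 and 100% ethanol. Snap-freeze in liquid nitrogen and lyophilize for 24 hours. Scan dry at about 0.7 µm, then rehydrate and embed.

Record sizes before and after, since the scant human figures put final length near two-thirds of the original. Switch only if wax fails and the dried spare gives clearer channels, tolerable shrinkage and good slides.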